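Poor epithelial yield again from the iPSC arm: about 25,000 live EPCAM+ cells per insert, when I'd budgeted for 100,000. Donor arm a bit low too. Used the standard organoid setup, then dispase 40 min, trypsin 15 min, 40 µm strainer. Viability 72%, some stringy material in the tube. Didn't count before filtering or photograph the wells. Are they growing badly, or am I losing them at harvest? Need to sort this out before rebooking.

My best bet is harvest loss, since both arms are low and stringy material suggests DNA from damaged cells trapping others in clumps that the strainer removes. Incomplete dissociation comes next, then slower growth in the iPSC arm, which you can't exclude without photos or counts.

Before rebooking, photograph and harvest two matched inserts per arm, one your usual way and one more gently. For the gentle version, break up the gel in dispase and continue until it has dissolved, then wash. Use TrypLE or 0.05% trypsin, pipetting gently and checking every five minutes. Quench, then add 50 to 100 µg/mL DNase I for five minutes in buffer containing magnesium and calcium, without EDTA. Use BSA-coated tubes and 10 µM Y-27632, and rinse the strainer through.

Count before and after filtering, inspect the mesh and stain a little for EPCAM, since any feeders will inflate totals. Plenty of spheres but a better yield with gentle handling confirms harvest loss. Intact fragments on the mesh mean they need more dissociation, while gel left in the insert means more dispase. Sparse or small spheres point to growth, so seed two to three times more densely, with Y-27632 for the first three days, or allow another week.

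Book using the pilot yield. If it stays at 25,000, pool four or five inserts per sample.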